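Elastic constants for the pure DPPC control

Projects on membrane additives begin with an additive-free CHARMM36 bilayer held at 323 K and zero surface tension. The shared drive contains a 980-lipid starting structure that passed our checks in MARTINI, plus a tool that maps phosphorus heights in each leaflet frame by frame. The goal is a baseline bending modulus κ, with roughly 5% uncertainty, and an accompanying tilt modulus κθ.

Height fluctuations are common to both leaflets only at long wavelengths, and the correlation fades near a wavevector qd. CHARMM36 DPPC reaches this point earlier than MARTINI DPPC, at 0.82 rather than about 1.1 nm⁻¹. Passing the coarse-grained checks therefore does not qualify the stored structure.

1. Set a provisional limit of q < 0.9qd, or 0.74 nm⁻¹. The decoupling correction is approximate and should not be pushed further.

2. Count usable magnitudes before submitting anything. For N lipids of area a = 0.63 nm², use L = √(Na/2) and q = (2π/L)√(i² + j²), with integer i and j. The stored structure provides only three nonzero values within the limit, which leaves nothing to test a three-parameter fit.

3. Build a patch of at least about 1,800 lipids, roughly 24 nm wide. This is the most important step, since only width adds wavevectors. You gain a fourth magnitude and a borderline fifth. Even for rough work, stay at or above 1,500 lipids.

4. Schedule a long run. The largest undulations evolve much more slowly than in MARTINI, and several hundred nanoseconds is unlikely to deliver 5%.

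5. Transform the two height maps into Fourier amplitudes h₊ and h₋, then average C(q) = Re⟨h₊(q)h₋(q)*⟩. This isolates their shared motion.

6. Fit L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], adjusting κ, κθ and qd together. Fixing qd passes any error in it to the moduli.

7. Reset the limit from the fitted qd, and enlarge the patch if fewer than four magnitudes remain. Support for these sizes is limited to pure DPPC, so repeat this check with each additive.

8. Derive uncertainties from the scatter among equal-magnitude wavevectors and from changes to the fit range. Here qd lies near √(κθ/κ), so it partly compensates for κθ.

9. Compare with κ ≈ 26 kT and κθ ≈ 60 mN/m. Do not judge convergence against MARTINI, whose κ runs slightly higher and whose κθ is about double.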